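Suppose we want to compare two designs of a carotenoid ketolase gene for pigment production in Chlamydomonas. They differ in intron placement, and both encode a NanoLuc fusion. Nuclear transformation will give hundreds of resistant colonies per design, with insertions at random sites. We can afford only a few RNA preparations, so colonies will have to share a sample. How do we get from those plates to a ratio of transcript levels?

Measure reporter activity in individual clones before combining any. The rest follows from how the samples arise.

Selection establishes resistance, but only a fraction f of colonies express the fusion. That fraction differs among labs and constructs, spanning under 5% to roughly 80%, so estimate it from 96 random clones per design against the parent. When f is about a third or less, pooled RT-qPCR can miss differences visible by luciferase, although the evidence is narrow. If both fractions exceed half, try unscreened pools. Otherwise, or if only activity differs, use top clones for both designs.

Screening N colonies yields about Nf positives, so 160 colonies at f = 0.05 yield about eight. Keeping five selects the top 5/N, so equal stringency requires equal N. Retest those five, mix equal cell numbers and prepare DNase-treated RNA.

With doubling each cycle, starting template is proportional to 2^(−Cq). Defining ΔCq = Cq(ketolase) − Cq(GBLP) therefore gives the ratio B/A = 2^(−[ΔCq(B) − ΔCq(A)]). Use signals well clear of parental and no-reverse-transcriptase controls, and report this ratio for top expressers, with each f beside it.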